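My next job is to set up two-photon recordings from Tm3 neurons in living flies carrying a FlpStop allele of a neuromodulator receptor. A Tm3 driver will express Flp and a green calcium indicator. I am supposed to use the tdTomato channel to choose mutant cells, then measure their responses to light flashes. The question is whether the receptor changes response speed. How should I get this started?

The tempting start is to mount a fly, search for red cells and blame the stock if I find none. But Gad1 and VGlut FlpStop reporters stay dark in adult Mi1 even though they work in other neurons. Tm3 and my locus lie outside that evidence, and changing microscopes cannot reveal a reporter that isn't being made.

So I'll begin with fixed brains carrying the allele, driver, UAS-Flp and an independent UAS-GFP, and count red among green in several animals. If most are red and no-Flp brains are dark, I can record from red cells.

Otherwise I'll cross the allele to nSyb-GAL4 with UAS-Flp and stain at 5–7 days after eclosion. It's cheap, though unproven against other checks. Red neurons would show a functional allele, and no red would send me to cassette PCR. I'll also try an allele known to label Tm3, and troubleshoot the driver, Flp or staining if it fails.

If only my pairing is dark, I can't call those cells wild type. I'll keep the flies and verify inversion or receptor loss before interpreting response speeds.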